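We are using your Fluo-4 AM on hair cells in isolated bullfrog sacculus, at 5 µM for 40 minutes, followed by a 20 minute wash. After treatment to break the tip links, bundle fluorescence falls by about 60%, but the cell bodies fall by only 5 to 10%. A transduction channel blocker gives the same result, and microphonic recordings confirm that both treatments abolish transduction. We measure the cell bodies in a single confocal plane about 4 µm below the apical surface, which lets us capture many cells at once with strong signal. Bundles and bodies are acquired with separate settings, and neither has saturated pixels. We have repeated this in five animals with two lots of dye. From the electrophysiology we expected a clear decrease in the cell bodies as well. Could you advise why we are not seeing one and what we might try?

The likeliest problem is your imaging plane, so try measuring the lower half of the cell. At 4 µm you are around the base of the cuticular plate, a region rich in vesicles and mitochondria. These appear to trap Fluo-4, giving a strong, punctate signal that stays bright when transduction stops. Your bundle response shows that the dye and treatments work.

First, take whole-cell z-stacks before and after the blocker, with a vehicle control for bleaching. Plot intensity from apex to base to check how far the puncta extend in bullfrog cells. Measure individual cells from halfway down to just inside the basal pole, starting lower in every group if puncta reach further. Subtract background and exclude supporting cells.

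- If deeper planes show a clear fall, simply measure there.
- If the signal is punctate and unresponsive throughout, apply about 10 to 20 µM digitonin at the end to release cytosolic dye. Fluorescence that remains is largely trapped. Try loading 2 µM for 15 minutes at room temperature, still avoiding the upper soma because some trapping persists, or fall back on Fluo-4 salt delivered by patch pipette.
- If the basal signal is diffuse but still barely falls, depolarize with high potassium. A robust rise suggests that the dye is reporting properly and the small decrease is real.

That last outcome would be compatible with your microphonics, which measure a current carried mostly by monovalent ions. Bundle pumps and buffers remove much of the entering calcium locally, while somatic calcium depends largely on basolateral voltage-gated channels. Blocking transduction probably lowers it by hyperpolarizing the cell and closing these channels, so if few are open at rest, it will change little.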